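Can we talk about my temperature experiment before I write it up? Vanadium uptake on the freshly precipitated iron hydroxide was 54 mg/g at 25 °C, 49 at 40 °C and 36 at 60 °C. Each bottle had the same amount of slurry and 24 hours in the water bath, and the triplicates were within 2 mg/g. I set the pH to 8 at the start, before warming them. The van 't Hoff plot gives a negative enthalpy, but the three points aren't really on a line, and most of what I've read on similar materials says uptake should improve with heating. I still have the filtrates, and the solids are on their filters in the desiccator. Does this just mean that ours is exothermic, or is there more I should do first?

I wouldn't call it exothermic yet. Fresh iron hydroxide ages and loses sites when warmed, which could explain the steeper drop at 60 °C. It may even have captured more vanadium early and released some as it aged. The pH may also have shifted, and vanadate uptake is sensitive around 8.

Measure the filtrates' pH now, since higher values in the warmer ones would implicate drift. Then run XRD on the solids for goethite or hematite, though sites can be lost before either appears.

The deciding test is to hold vanadium-free slurry at 60 °C for 24 hours, cool it, reset the pH and measure uptake at 25 °C alongside fresh slurry. A result near 36 mg/g means ageing, while one near 54 leaves temperature or pH. Ageing doesn't always cause release, so check for a peak by sampling a fresh 60 °C run at 0.5, 2, 6 and 24 hours at steady pH. For a defensible enthalpy, run isotherms on pre-aged solid with pH set at temperature. Otherwise, report the trend as 24 hour uptake, without an enthalpy.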